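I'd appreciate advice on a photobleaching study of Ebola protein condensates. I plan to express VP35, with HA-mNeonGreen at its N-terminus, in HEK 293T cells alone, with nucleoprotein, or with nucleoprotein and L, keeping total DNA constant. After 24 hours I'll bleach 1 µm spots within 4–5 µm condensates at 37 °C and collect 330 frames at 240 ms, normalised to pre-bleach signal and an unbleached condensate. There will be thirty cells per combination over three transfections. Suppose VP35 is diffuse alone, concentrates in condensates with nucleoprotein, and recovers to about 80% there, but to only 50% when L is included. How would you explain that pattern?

Fluorescence returns to a bleached spot as bleached molecules exchange with unbleached ones. The speed reflects diffusion and binding, while the plateau gives the fraction able to exchange during the recording, here about 79 seconds. Your spot covers only a small part of each condensate, so you are largely measuring internal rearrangement. VP35 is an oligomer that binds both nucleoprotein and L, linking the polymerase to its template.

A bulky tag could obstruct those contacts, but that would tend to prevent recruitment or remove any response to L. You see both, and the same tagged protein is used throughout, so the tag does not explain the difference.

The pattern indicates that VP35 does not condense alone at these expression levels, and that nucleoprotein recruits it into condensates through mostly transient contacts. Recovery to 80% fits a largely mobile, liquid-like pool. With L present, the fraction that fails to exchange rises from roughly 20% to 50%, assuming recovery is scaled to the bleach depth and has levelled off.

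The most likely explanation is that L binds VP35 oligomers and holds them in longer-lived complexes associated with the nucleoprotein scaffold, possibly making the network itself more tightly connected. Simply slowing diffusion would delay recovery without lowering its eventual plateau. With no viral template supplied, this points to a structural effect of L, in which about half the VP35 stays in place for a minute or longer.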